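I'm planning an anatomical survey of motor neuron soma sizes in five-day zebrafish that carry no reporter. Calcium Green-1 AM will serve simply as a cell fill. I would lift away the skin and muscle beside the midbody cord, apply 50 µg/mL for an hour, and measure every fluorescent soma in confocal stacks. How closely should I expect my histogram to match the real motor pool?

Your sample will be defined by whatever the stain can get into, and you are enlarging that set with the dissection. Where access does the sorting, a wider opening changes who is counted, however crisp the images look.

Dye on muscle is thought to reach motor neurons along their peripheral axons. You may cut those while presenting dye directly to interneurons. I would therefore suspect a mixed histogram, in which small interneurons could pass for an abundance of small motor neurons. How large that distortion would be is unknown.

Keep your concentration and the full hour, but stop dissecting once the skin is off both sides of the anesthetized fish. Bathing undamaged muscle in the dark, then washing, should reveal some 85% of nearby motor neurons, with few strays and weak sensory uptake. That is a provisional figure borrowed from Rhod-2 AM. Before trusting the histogram, load Rhod-2 the same way in a motor neuron GFP line, and check whether the missed cells differ in size.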